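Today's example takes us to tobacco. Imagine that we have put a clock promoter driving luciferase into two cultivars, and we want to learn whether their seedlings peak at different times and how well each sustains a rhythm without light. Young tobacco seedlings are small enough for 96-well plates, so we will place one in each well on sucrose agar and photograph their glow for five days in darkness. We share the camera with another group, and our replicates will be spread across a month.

Your gardening instinct says to let transplants settle for a few days. In Arabidopsis, that kindness can backfire. The more light/dark cycles seedlings spend in wells, the faster their rhythms can die away in darkness. Periods scatter, more fits fail, and peaks slip by something like an hour per cycle over the first few cycles.

Does tobacco do this? We cannot say. The Arabidopsis evidence is from one laboratory, and the cause is unknown. So our first step is a pilot. Sow one batch, move portions into wells three, two, one and zero cycles before recording, and record them together at the same age. Include the solvent if you will later apply a chemical.

Step two is to choose the briefest workable stay. Our default is to do all the entraining on growth plates, transplant toward evening and start the camera at that dusk. Arabidopsis is moved at about six days old, although tobacco may need a different age. Load enough spare seedlings to offset the pilot's failure rate.

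Step three is to make that stay identical for both cultivars and every replicate. Count backward from each camera booking to set its own sowing and transfer dates.

Step four is fitting. Use FFT nonlinear least squares, with one window of three cycles or longer for everybody. The second circadian peak gives you phase, and the standard deviation of period gives you precision.

Step five is to count every plant. Relative amplitude error approaches 1 as a rhythm becomes undetectable, but the feeblest plants get no value at all. Leave them out and a poor cultivar can look excellent. Enter 1 for each, average across all seedlings, and show the percentage that failed.

Lastly, plot those measures and the damping against days in wells. If waiting alone produces a gap like the one between your cultivars, check their handling records before you credit their genes.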